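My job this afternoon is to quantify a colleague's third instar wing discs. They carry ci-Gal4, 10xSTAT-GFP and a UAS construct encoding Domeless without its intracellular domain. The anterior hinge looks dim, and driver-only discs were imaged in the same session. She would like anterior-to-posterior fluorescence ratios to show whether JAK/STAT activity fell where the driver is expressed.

I start by checking which inhibitor she used, since that decides whether the posterior is a fair reference. With stat92E or dome RNAi, anterior cells lose their restraint on Unpaired expression, and escaping ligand lifts posterior signalling above normal. Her construct is the truncated receptor, which traps Unpaired, so that concern does not apply.

I will go ahead as requested. For each disc, I will subtract background and divide anterior hinge GFP by posterior hinge GFP. Ratios below those of the driver-only discs will indicate anterior inhibition.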